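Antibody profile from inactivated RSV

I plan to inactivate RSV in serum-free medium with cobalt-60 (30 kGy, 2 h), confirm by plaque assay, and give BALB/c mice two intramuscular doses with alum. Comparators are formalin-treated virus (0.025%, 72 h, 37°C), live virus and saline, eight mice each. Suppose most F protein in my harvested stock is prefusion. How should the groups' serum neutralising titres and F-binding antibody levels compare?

My first thought is that gamma rays destroy the genome and spare the antigens, so irradiated virus should beat formalin-treated virus. But that reasoning relies on stable antigens, or on frozen or protected samples. Prefusion F is metastable, refolds irreversibly, and carries the most potent neutralising epitopes.

Would this exposure disturb enough of it? Assuming the stock is liquid, 30 kGy generates a cumulative hydroxyl radical dose of roughly 8 mM, vastly exceeding the amount of F. Medium components will scavenge much of that, but there is no protective serum protein, and two hours allows some warming. To preserve the expected advantage, most trimers would have to survive this, and I think substantial conversion is likelier. Three days at 37°C should likewise leave the formalin preparation largely postfusion.

Would the assays reveal the loss? A negative plaque assay says nothing about conformation, and postfusion F remains very immunogenic, so a general F ELISA could look excellent.

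I expect both inactivated vaccines to give strong F-binding antibody, biased towards postfusion and shared epitopes, with modest neutralisation for that amount of binding. Irradiated virus may exceed formalin, but I would not expect a prefusion-quality response. Live virus should give the best neutralisation relative to binding, although its absolute titres depend on dose and route, and saline should be at background. Before immunising, I would compare D25 binding with total F before and after treatment, try irradiating on dry ice with inactivation reconfirmed, and plan separate prefusion and postfusion serum ELISAs.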